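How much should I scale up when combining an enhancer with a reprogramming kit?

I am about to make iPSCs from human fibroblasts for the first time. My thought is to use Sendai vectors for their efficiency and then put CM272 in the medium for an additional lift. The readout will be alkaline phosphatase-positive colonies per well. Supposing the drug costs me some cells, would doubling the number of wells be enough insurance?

Each colony you count comes from a cell that received the factors and completed reprogramming, and CM272's effect on that outcome depends on the delivery system. With inducible lentivirus, human fibroblasts give roughly three times as many colonies. With episomal plasmids, they also do better. When the drug is added after Sendai transduction, they give none, and doubling zero buys you no insurance. Switch to episomal plasmids or inducible lentivirus if you want the enhancer's benefit. Otherwise, do your first run at normal scale with Sendai and no CM272.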